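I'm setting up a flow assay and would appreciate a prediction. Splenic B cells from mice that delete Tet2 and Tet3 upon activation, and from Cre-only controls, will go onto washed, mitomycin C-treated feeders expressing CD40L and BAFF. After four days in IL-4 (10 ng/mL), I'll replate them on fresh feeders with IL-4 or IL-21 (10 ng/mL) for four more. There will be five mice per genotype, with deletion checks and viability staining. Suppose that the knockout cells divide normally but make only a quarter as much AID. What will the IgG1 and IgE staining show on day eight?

I start from the fact that switching depends on both division number and AID dose. Division is matched here, and even halving AID reduces switching, so a quarter of the normal amount should lower the chance of switching in each cycle substantially.

Could the feeders create a difference that has little to do with the genes? Both genotypes receive the same CD40L, BAFF and cytokines, and equal proliferation argues against unequal stimulation or overgrowth by one group. An artefact would have to outweigh a fourfold shortage of the enzyme that initiates switching, which seems unlikely. The culture may affect the size of the difference, and its percentages won't transfer directly to a mouse, but the direction should hold.

I also ask whether eight days of accumulation affects both groups equally. It doesn't quite, because controls can approach a ceiling while knockouts keep switching, and control IgG1 cells can move on to IgE. Early switching before TET protein disappears would narrow the gap further. Erasing it would require the knockouts to approach saturation too, which is unlikely with so little AID. Still, I wouldn't expect exactly a quarter as many IgG1 cells, and I'd read IgG1 alongside IgE and the remaining IgM population.

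Finally, secreted IgE can bind CD23 on other B cells, and controls will secrete more of it. That could exaggerate the difference without reversing it. A brief acid wash, or intracellular staining after blocking surface IgE, deals with this.

On day eight I expect fewer IgG1-positive and fewer IgE-positive cells in the knockouts, with more remaining IgM-positive. As a rough estimate, IgG1 might be around half the control frequency, with IgE reduced at least as much because it often needs a second switch. The IgE deficit should be clearest in continued IL-4, while the IL-21 cultures should be dominated by IgG1 among switched cells and show the deficit there.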